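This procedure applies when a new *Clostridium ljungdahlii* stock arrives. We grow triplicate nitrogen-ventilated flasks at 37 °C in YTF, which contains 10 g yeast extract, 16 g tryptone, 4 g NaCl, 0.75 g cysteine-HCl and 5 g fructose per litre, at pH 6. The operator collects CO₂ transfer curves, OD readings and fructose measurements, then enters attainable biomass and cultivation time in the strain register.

1. Inspect the rate curve before registering anything. A prolonged plateau with fructose present signals a limit besides carbon. Unsupplemented YTF runs short of iron, even when triplicates match and finish their sugar. Expect under two-thirds of the attainable biomass in about double the time.
2. Run a fructose-free flask without sugar carryover, because complex ingredients can produce an early peak themselves.
3. From a single preculture, test 0, 5, 10 and 20 µM added iron(II). This is the decisive step, since falling pH alone cannot identify the cause. Try a second iron salt to exclude the counter-ion.
4. Fit cumulative CO₂ at plateau onset to a + b × added iron. Omit flasks without plateaus, which provide only lower bounds. The dose needed is (expected total CO₂ − a)/b, taking about 56 mmol/L as the total. Expect around 20 µM, equivalent to 5.6 mg/L iron(II) sulfate heptahydrate.
5. Register values from cultures whose rate rises until fructose exhaustion, since these are carbon-limited. If no nutrient helps, examine pH and product inhibition.
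6. Recheck with new ingredient lots or sealed bottles, because this dose rests on limited evidence. Record it, as iron also shifts products from acetate towards ethanol.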